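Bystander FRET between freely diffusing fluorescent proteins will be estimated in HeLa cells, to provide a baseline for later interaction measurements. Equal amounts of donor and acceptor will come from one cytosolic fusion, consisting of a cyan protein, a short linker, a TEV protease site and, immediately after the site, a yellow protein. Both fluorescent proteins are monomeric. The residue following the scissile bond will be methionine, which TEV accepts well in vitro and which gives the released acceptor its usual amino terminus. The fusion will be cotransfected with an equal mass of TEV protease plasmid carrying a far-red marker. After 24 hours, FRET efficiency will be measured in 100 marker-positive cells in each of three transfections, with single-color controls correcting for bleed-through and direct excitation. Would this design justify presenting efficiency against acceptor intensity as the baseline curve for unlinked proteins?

The signal I want to measure is very small. With a Förster distance near 5 nm, freely diffusing acceptors must approach millimolar concentrations to quench donors substantially. At ten micromolar, I would expect an efficiency below 1%. Anything that holds even a few donors beside acceptors could outweigh that.

Monomeric proteins make self-association a minor concern, and the single-color controls deal with bleed-through and direct excitation. A new amino terminus can destabilize a cleavage product, but methionine gives me little reason to expect selective loss of the acceptor. The harder requirement is that practically every fusion molecule be cut.

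Does good cleavage in vitro promise that? In a tube, I can give a fixed amount of substrate plenty of enzyme and wait for completion. In these cells, fresh fusion is being made up to the moment of imaging, while the protease must accumulate and work at 37°C, above its preferred temperature. The short linker and the folded yellow protein immediately beside the site may also restrict access. The far-red marker tells me that a cell received the protease plasmid, but says nothing about how much fusion remains intact.

Suppose the intact fusion has an efficiency of 30% and a tenth escapes cleavage. That contributes three percentage points, several times the likely bystander signal. The contribution would also vary with each cell's balance of protease and substrate, so it could distort the slope as well as the intercept. Three hundred cells would simply define the wrong curve precisely. Using it later as a baseline, I could dismiss real, weak interactions as background.

I cannot predict the uncut fraction, but I am confident that a plausible amount would spoil this measurement, so I would not present the curve as that of unlinked proteins. I will express donor and acceptor from separate plasmids. Losing the fixed ratio costs little, because bystander efficiency depends mainly on acceptor concentration, which I am already tracking in each cell. I will check that the resulting curve extrapolates to zero.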